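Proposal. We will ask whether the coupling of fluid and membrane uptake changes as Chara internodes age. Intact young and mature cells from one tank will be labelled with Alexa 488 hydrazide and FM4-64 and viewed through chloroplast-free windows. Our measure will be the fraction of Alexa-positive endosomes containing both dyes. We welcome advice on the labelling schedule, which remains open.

Review. Your probes must penetrate a layer that may differ between the groups. In such comparisons, the less permeable sample tends to give the falsely low reading. Immersion is no guarantee of contact: a radical used to amplify magnetic resonance signals can do nothing for fungal walls until ground into them, probably because their polymers are so tightly packed.

Chara's wall probably slows your two dyes unequally. During a short warm pulse, vesicles would form before both were plentiful, and their single colour would suggest sorting. Should older walls exaggerate the lag, you might report that trafficking changes with age.

Please let both dyes reach the membrane while endocytosis is stopped. After ten minutes of chilling, apply 2 mM Alexa with 10 µM FM4-64 for 45 minutes on ice, wash ice-cold, and chase for about 40 minutes at room temperature. As that loading time may not suit every age, verify in each group that longer loading adds no overlap.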